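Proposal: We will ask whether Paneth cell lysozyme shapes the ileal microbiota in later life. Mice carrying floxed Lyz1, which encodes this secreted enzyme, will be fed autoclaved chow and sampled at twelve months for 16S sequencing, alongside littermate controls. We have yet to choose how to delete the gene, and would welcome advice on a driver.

Review: The usual choice, constitutive Defa4-Cre, means relying on one marker for a year. A marker that reaches further than advertised can remove bystanders whose effects are then misattributed. Thus the neutrophil-depleting antibody against Ly6G can also reduce eosinophils in allergic lungs, probably directly. Likewise, when Defa4-Cre deletes Atoh1, ageing mice lose secretory cells broadly in the small intestine, though the colon escapes, so that cross needs validation at the age of use.

For this to happen, however, other lineages must depend on the deleted gene. Atoh1 specifies several, whereas Lyz1 specifies none, and its source in this epithelium is the Paneth cell. Even if whole crypts recombined, you would still be removing Paneth lysozyme. Use Defa4-Cre, confirm loss of the enzyme as for any knockout, and sample at twelve months.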